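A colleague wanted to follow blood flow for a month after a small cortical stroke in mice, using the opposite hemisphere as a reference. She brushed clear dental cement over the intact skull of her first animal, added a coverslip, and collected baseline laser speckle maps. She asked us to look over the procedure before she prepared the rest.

Speckle maps record the covering as well as the brain, so a trapped bubble can resemble absent flow. Dental cement and cyanoacrylate set unprompted, often making such flaws permanent. For the remaining mice, use NOA61 optical adhesive under glass, remove every bubble while it is liquid, then shield the eyes and harden it with ultraviolet light. Skip pretreatment, since EDTA offers no evident gain and urea/detergent clearing usually clouds within weeks. Experience varies between laboratories, so check pilot windows weekly for black patches before inducing any strokes.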